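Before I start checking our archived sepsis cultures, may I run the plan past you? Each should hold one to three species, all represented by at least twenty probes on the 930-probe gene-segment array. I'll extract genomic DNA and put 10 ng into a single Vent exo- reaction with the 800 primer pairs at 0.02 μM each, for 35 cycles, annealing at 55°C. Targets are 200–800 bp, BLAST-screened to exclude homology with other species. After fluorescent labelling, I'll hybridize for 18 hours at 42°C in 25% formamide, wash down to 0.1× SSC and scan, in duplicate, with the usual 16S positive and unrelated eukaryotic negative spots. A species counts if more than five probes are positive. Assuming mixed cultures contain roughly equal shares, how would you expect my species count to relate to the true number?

My first expectation is that your count will match the true number. Ten nanograms is roughly two million bacterial genomes, so even a three-way mixture supplies plenty of each, and you need only six of at least twenty probes to light up.

What could undo that is mispriming. With 1,600 primers and 35 cycles, you will get primer dimers and stray products, and I wonder whether those could add a species that isn't there. But they would need enough complementary sequence to stay bound through a 0.1× SSC wash, on probes screened against other species. Dimers are too short, and misprimed genomic products still carry the sequence of an organism that is present. An occasional spot might cross-react, but a false call needs six belonging to the same absent species, and general stickiness would show on your negative spots. Side reactions may also cost you some amplicons, but you can lose 70% and still make the call.

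So the straightforward reading holds: expect one, two or three species, matching what each culture contains.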